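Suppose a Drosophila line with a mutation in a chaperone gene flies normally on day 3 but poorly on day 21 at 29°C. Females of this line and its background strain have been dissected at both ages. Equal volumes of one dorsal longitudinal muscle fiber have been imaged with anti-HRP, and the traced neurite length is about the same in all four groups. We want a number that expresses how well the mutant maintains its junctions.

Concluding that equal length means equal maintenance would confuse membrane with synapses. A better measure follows from what each stain detects.

Let an arbor have length L and B boutons, of which P retain a synaptic marker. HRP reveals L and B regardless of P. Losing synaptic protein reduces P without requiring any retraction, and in aging flight mutants L often holds or rises. Its direction also depends on background and perturbation, so L cannot stand in for P.

Density, 1,000 × B / L with L in µm, is ambiguous too, since elongation alone reduces it.

We must therefore stain for P and divide by the boutons available:

F = 100 × P / B.

Obtain F separately for Synapsin and dPak, with thresholds fixed from young controls. B must come from HRP alone, since selecting boutons by the marker forces F toward 100.

Normal aging may also reduce F, so subtract it:

D = (old F − young F) in mutants − (old F − young F) in controls.

This is the genotype-by-age interaction. A reliably negative D supports defective maintenance at any length, although function needs its own check through flight. Effect sizes are poorly established, so estimate D in a pilot.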